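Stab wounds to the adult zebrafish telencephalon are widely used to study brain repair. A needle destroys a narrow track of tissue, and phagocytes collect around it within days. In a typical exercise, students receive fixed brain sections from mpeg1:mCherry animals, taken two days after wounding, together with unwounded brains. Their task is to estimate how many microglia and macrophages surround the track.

Base the estimate on L-plastin immunolabelling, scoring each positive cell with an intact nucleus irrespective of transgene signal. In freshly lesioned retina, mpeg1:mCherry overlooks many macrophage-like cells, although it performs well before injury. Whether brain behaves similarly needs checking, so calculate 1 − (double-positive cells / L-plastin-positive cells) in wounded and unwounded tissue. Establish identity on adjoining slides, using Mpx for neutrophils and H&E for vacuolated, debris-containing macrophages. Treat the total as microglia plus macrophages only when macrophage forms prevail and neutrophils are sparse. In other cases, call it a leukocyte count.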